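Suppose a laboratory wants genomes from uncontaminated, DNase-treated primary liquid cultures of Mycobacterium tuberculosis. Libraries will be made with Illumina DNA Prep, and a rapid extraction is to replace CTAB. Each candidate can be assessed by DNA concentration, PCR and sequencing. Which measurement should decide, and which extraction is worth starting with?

Useful reads require DNA to be released, become a library, and map. Concentration measures only release: Xpert buffer extracts fail library preparation even at high yield. PCR for a 615 bp pncA fragment flags that failure, but amplifiable DNA can still map poorly. Only sequencing tests all three requirements.

GenoLyse alkaline lysis, followed by ethanol precipitation and bead clean-up, meets them, mapping about as well as CTAB on limited evidence. Therefore split a few cultures, one low-yield, between it and CTAB. Sequence if the PCR works, and switch only if mapping and depth per read are comparable or better.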